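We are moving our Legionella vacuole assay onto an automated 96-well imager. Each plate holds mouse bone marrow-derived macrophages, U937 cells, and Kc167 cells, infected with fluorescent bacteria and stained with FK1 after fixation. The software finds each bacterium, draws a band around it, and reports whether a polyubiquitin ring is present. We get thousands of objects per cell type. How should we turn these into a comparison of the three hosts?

Validate the ring calls before comparing them. Software can miss a rim against FK1-stained cytosol just as your eye can, and more objects will not remove that bias.

Put intact wild-type and dotA wells for every host on one plate, and use a single unsaturated exposure. Export contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation. This is a practical guide without a validated cutoff. Ask whether the macrophages' excess rim intensity would show against the other hosts' cytosol.

If the controls separate throughout, keep the plate assay, with thresholds from dotA. Intact marrow macrophages and U937 typically yield about 55–80% wild-type positives. Only some labs encounter masking in U937, and Kc167 remains an open question, so let this plate settle your choice.

If bright cytosol buries a positive control, switch all hosts to isolated vacuoles. Disrupt cells gently in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Spin the postnuclear supernatant onto coated glass, fix, and stain. Gate on a membrane marker, and verify that handling leaves macrophage and dotA scores essentially unchanged.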